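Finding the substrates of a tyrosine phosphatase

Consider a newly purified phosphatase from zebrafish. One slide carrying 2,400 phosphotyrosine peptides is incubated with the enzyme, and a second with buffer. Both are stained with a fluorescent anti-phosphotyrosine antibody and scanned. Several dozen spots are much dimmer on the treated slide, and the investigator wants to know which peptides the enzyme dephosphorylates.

Antibody staining reports only the phosphotyrosine that the antibody can reach. A spot dims when the enzyme removes phosphate, but also when protein covers the epitope or a contaminant alters the peptide. All three effects can be reproducible and sequence-selective, so replicating the comparison with buffer cannot separate them. Use the following procedure.

1. Test dependence on catalysis. Run buffer, active enzyme and a catalytic mutant at the same concentration. For each well-stained peptide, calculate loss = 1 − (treated signal / buffer signal). The mutant may give even more hits than the active enzyme. Investigate shared hits before discarding any, because cysteine mutants can trap real substrates.
2. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Each should preserve the signal. Both can also prevent binding at the active site, so protection alone does not exclude masking.
3. Probe treated slides with an antibody against the enzyme. Staining at hit spots reveals retained protein.
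4. Before phosphotyrosine staining, strip treated and buffer slides with 6 M and then 3 M urea for 20 minutes each, and wash with water. Recovered signal indicates masking, while persistent loss supports a chemical change.
5. Measure product, which is the most direct evidence. Incubate the enzyme with soluble versions of the top hits, a randomly chosen non-hit and a known substrate. Stop samples at several times with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. The hits and known substrate should yield product, and the non-hit should not.
6. Fit initial rates at concentrations spanning KM to v = kcat[E][S]/(KM + [S]), and compare kcat/KM with related phosphatases. An array ranks only what it carries, so if the best peptide turns over poorly, use structural similarity to choose non-protein substrates to test.

Until these controls are complete, report candidate substrates with reduced antibody signal, and regard any motif as provisional.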